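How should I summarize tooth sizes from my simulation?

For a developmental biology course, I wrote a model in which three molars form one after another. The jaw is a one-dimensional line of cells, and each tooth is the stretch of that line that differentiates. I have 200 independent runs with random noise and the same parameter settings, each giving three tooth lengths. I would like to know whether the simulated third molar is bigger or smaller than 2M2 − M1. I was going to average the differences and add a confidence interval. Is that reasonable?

Best answer: The usual approach is to take one size measure and read off the direction of the departure, and its weakness is that real crowns can give opposite answers by length and by area. That happens when widths change along the row differently from lengths, so with actual jaws you would analyze both.

Your teeth, though, are stretches of a one-dimensional line. They have no width, and length describes their size completely. Carry on with your single measure.

1. For every run, calculate D = (M3 − 2M2 + M1)/M1. Dividing by the first molar expresses the departure on a common scale.

2. Draw 200 runs with replacement, keeping each run's three teeth together, and record mean D. Repeat several thousand times. The 2.5th and 97.5th percentiles give your 95% interval.

3. Read the direction directly. An interval wholly above zero means that the third tooth is larger than predicted, and one wholly below means smaller. An interval spanning zero shows no clear average departure.

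4. Fit a reduced major axis line with M3/M1 as y and M2/M1 as x. Its slope is SD(y)/SD(x), given the sign of the correlation, and its intercept is mean(y) minus slope times mean(x). The inhibitory cascade predicts 2 and −1.

5. Check whether variation between runs follows the rule too, since points can cluster near a line without spreading along it. Compare Var(M3) with 4Var(M2) + Var(M1) − 4Cov(M1,M2), Cov(M1,M3) with 2Cov(M1,M2) − Var(M1), and Cov(M2,M3) with 2Var(M2) − Cov(M1,M2). You can bootstrap each difference as above. Your sample comfortably exceeds the 40–50 rows needed, and lengths read exactly from the program need no allowance for measurement error.

All runs share their settings, so you can treat them as one sample. Report the direction you find as the result for your model at those settings.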